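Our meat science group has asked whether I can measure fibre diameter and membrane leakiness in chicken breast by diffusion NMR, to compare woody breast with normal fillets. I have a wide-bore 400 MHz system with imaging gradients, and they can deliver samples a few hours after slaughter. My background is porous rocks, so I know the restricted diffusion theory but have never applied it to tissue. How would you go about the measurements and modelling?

I'd measure time-dependent diffusion with stimulated echo DTI and fit the random permeable barrier model of Novikov and Fieremans, which gives surface-to-volume ratio and, less reliably, permeability.

1. Start with about ten fillets per group, at a fixed time such as 24 hours post mortem, since rigor and ageing change both quantities. Never freeze them.
2. Cut 10 to 15 mm cores from the cranial region at a consistent depth. Seal them with fibres along the field to minimise internal gradients, and hold at a constant 4 to 10 °C.
3. Use eight to ten log-spaced diffusion times from 15 ms to 1.5 s, twelve directions, and b near 100 and 800 s/mm². Keep TE around 20 ms or less, as T2 is short.
4. Calculate the full b-matrix, because imaging gradients add substantial weighting at long times. Check that a gel gives constant diffusivity.
5. Fit region-averaged radial diffusivity, taking diameter as 4V/S. Unlike in rocks, D0 is well below the bulk water value, so fit it, starting from the axial diffusivity. Fixing it there risks setting it too high, which lowers diameter and raises permeability.
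6. Compare with histology on adjacent tissue, since even poor fits give plausible values. Before reporting leakiness, check that group differences survive shifting D0 by ±10% and widening the bounds, as constrained permeability mostly reflects those settings.

Add a CPMG measurement, since woody breast has extra extracellular water that can mimic leakiness. For uniform cores, unlocalised measurements along and across the fibres are faster, while imaging is better for patchy samples.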